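Measure baseline yeast adhesion without pelleting the cells

Yeast adhesion assays usually begin with pelleting, washing and resuspension, and the cells count as unstimulated as long as nobody vortexed them. That assumption is unsafe. In Saccharomyces cerevisiae displaying the adhesin Als5p, one spin followed by gentle resuspension raises initial adhesion and aggregation about 1.7-fold, even in the same medium. Vortexing raises them further, so a spun baseline understates the total effect of handling.

Avoid the increase from pelleting by growing cells in buffered medium and assaying them directly in it. A workable recipe is selective synthetic medium with the strain's required supplements, 2% galactose for induction and 50 mM MOPS at pH 5.5. Grow to an OD of at least 1.0, gently pipette 1 ml aliquots, and add one magnetic bead coated with denatured BSA per ten cells. Keep the assay short and the shaking fixed, starting with 10 minutes at 170 rpm and 24°C. Collect the beads magnetically and wash once with 500 µl TE buffer. Shake gently in 300 µl of 1 M NaOH for 20 minutes, remove the beads, and read the OD600 of 200 µl. Run triplicates from at least two cultures.

Activation by vortexing depends on the amyloid-forming sequence of Als5p. Shear during pelleting and resuspension may act similarly, clustering adhesins into patches that bind more strongly. Alternatively, pelleting may create persistent clumps, so that each bead captures more cells. Skipping the spin avoids either problem.

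For a different system, compare untouched aliquots with aliquots spun and resuspended in the same medium, looking for clumps and measuring adhesion in triplicate. Keep the spin if they match within the precision you need, and test any buffer exchange separately against never-centrifuged cells.

The pelleting effect is established for Als5p-expressing W303-1B cells spun at 3,200 × g for 3 minutes and assayed for 10 minutes. Other adhesins, other species and longer assays are untested, so treat pelleting there as a possible influence. Slower spins, filtration and resting after a spin are also untested and should not be assumed to preserve the baseline. Washed Als5p cells still respond to vortexing, so comparisons among identically washed samples remain informative.

By default, measure baseline adhesion in never-centrifuged cells, directly in their buffered growth medium.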